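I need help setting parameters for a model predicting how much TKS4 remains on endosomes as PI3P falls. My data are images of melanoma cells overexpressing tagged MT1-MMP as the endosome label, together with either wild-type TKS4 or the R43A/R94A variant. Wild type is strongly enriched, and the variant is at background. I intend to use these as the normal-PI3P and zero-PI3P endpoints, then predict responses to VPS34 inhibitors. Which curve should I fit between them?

Replace the zero-PI3P endpoint before choosing a curve, because it could make your predicted drug effect far too large. In the related TKS5, R42A abolishes detectable lipid binding but retains MT1-MMP association and most recruitment. R93A retains most lipid binding but abolishes association and recruitment. TKS4 R43A and R94A follow the same localisation pattern, so your variant probably removes an input that an inhibitor would leave behind.

1. Build R43A and R94A individually.
2. Assay both for lipid binding and co-immunoprecipitation with MT1-MMP and other plausible endosomal partners, using whole TKS4 and its PX domain alone. Accept a mutant as lipid-selective only if partner association survives. Strips are qualitative, so check residual binding with liposomes.
3. Quantify background-corrected intensity inside segmented endosomes at comparable TKS4 expression. Keep MT1-MMP constant, since your label may itself drive recruitment.
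4. Follow wild type before and after adding 6 µM SAR405, which acts within 15 minutes. Verify depletion with a PI3P probe, and confirm that a pool dependent on another lipid persists. The remaining endosomal signal supplies your new endpoint. Compare it with R43A.
5. In cells lacking endogenous MT1-MMP, express equal amounts of full-length or cytosolic-tail-deleted protease and measure recruitment again. Leftover endogenous protein can make a complete tail requirement appear slight.

If the mutants and these perturbations agree, include both inputs. Write enrichment as E(p) = E0 + (E1 − E0) × f(p), where p is relative PI3P, E1 is untreated enrichment and E0 is enrichment after depletion. Fit f, which runs from zero to one, using intermediate inhibitor doses.

Expect E0 to be much nearer E1 than background, although this expectation rests mainly on cancer cells overexpressing MT1-MMP. Remeasure it at endogenous levels before generalising, and do not model the association as proven direct binding. Your current images show that an intact domain is required but cannot fix the lipid parameter.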